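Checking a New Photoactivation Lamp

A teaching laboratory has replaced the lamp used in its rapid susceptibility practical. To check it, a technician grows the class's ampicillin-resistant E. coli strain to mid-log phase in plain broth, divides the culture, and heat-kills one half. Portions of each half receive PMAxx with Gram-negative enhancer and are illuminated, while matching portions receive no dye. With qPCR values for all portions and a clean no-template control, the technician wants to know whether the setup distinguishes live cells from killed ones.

The ordinary comparison of live and heat-killed cells answers this question. For each half of the culture, calculate ΔCt = Ct with dye − Ct without dye. Live cells should shift very little. Killed cells should shift by many cycles, because the dye enters them and, once illuminated, prevents their DNA from amplifying. Accept the lamp if both values meet the laboratory's usual limits.

There is a setting in which these two controls are insufficient. When E. coli has just been exposed to ampicillin, dye plus enhancer can suppress even a resistant strain to the heat-killed level, possibly because a stressed wall lets dye through. Drug-free cells tolerate the enhancer and give no warning. Susceptibility testing therefore requires dye conditions chosen for each antibiotic with drug-exposed resistant and susceptible strains.

Here the cells grew in plain broth and never met an antibiotic. Carrying ampicillin resistance does not supply the stress of ampicillin exposure, and no susceptibility call is being made. The technician can keep the enhancer and interpret the shifts directly.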